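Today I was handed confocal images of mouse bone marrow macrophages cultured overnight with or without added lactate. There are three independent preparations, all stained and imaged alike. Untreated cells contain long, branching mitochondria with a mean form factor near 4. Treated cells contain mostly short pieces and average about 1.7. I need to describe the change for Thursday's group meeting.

The untreated mitochondria are long and branched, which gives their score plenty of room to fall. Form factor is perimeter²/(4π × area), and a circle scores the minimum of 1. Cutting a long tubule into short pieces moves the score toward that minimum.

I would hesitate if the controls were round dots, as they can be in macrophages. From that starting point, even budding during fission can push the score upward, and I would need an independent size measurement to tell which way things had gone. These controls score near 4, so the ordinary reading applies, and I do not need electron microscopy to interpret the drop.

I will check the outlines against the raw images to make sure dim tubules have not been split by thresholding. Then I will average within each cell and compare conditions using the three preparations as replicates. If the decrease holds across them, my slide will say that lactate-treated cells have more fragmented mitochondria. I will leave fission rates out, since those require live imaging.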